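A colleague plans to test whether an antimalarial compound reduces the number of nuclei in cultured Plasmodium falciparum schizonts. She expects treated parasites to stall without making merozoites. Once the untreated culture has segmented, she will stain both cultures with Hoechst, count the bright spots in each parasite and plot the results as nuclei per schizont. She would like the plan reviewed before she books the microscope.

The plan needs a Giemsa count alongside the fluorescent one. In arrested schizonts of the Plasmodium berghei pbsip2 conditional knockout, over a third can have more than ten Hoechst foci, although only a few percent have that many Giemsa nuclei. Her species and cause of arrest are different, so this is a reason to check: Hoechst alone might make a strong drug effect look weak.

Plasmodium separates its chromosomes inside an intact nuclear envelope, and the extra foci are probably chromosome sets sharing undivided nuclei. Giemsa could also be merging crowded nuclei.

She should make thin smears from the cultures she stains with Hoechst, code the samples and score about 100 schizonts per stain and condition in three independent experiments, using identical bins. Treated parasites should be compared with untreated ones within each stain. The stains should agree in segmented controls, and a mismatch there calls for corrected scoring. A mismatch confined to stalled cells needs an envelope marker or electron microscopy before she claims anything about the final division.

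She should go ahead with the smears added, plotting "Hoechst foci" and "Giemsa nuclei" separately.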